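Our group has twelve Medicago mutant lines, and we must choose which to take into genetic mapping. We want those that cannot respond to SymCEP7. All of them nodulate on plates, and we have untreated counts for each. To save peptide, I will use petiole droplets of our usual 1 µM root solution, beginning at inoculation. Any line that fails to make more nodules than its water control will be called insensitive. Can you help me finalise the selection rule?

Your present rule would classify even the wild type as insensitive. A responsive plant given 1 µM through its petioles forms fewer nodules and forms them later. Extra nodules appear at 10 pM to 10 nM, while 100 nM resembles water. Droplets skip the root's endodermal barrier, which probably explains the lower requirement, although the cause of inhibition is unknown.

First, establish the curve in your parental background. Include water and all tenfold steps from 1 pM to 1 µM, with around 24 seedlings apiece. The reversal has a narrow evidence base, and your growing conditions may shift it.

Second, standardise delivery. Raise plants on slanted agar without nitrogen, keeping the shoots away from the medium. Put 10 µl on the cotyledon petioles at four days old and replenish to 10 µl each day for five days, without letting it run down. Keep your start at inoculation, and stagger batches so that none slips to the next day, when treatment may no longer work. A root-dosed comparison would need a head start of at least two days.

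Third, record nodules midway through the assay and at 14 days. Test each dose against water with two-sided comparisons, since a monotonic model would obscure the change of direction.

Fourth, screen the mutants with water and carefully prepared 10 nM peptide, provided your calibration confirms that dose. Include the parent and the receptor mutant cra2 in every batch. Accept a batch only when the parent shows promotion and cra2 does not.

Fifth, shortlist lines whose response is smaller than the parent's in a genotype-by-treatment comparison. A nonsignificant increase alone is insufficient. Give these lines the whole dilution series, because an unusually sensitive mutant might already be beyond its promoting range at 10 nM.

Finally, measure shoot miR2111 precursors 48 hours after 10 nM treatment, expecting induction in the parent and none in cra2. This helps place each defect. Map the lines that lack promotion across the series in independent repeats.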